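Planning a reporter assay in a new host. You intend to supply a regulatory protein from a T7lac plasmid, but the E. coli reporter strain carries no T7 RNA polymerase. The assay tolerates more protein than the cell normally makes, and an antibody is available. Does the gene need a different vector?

Measure expression before recloning. A modified pRSFDuet-1 makes the regulator RutR at above-native, IPTG-dependent levels in strain U65, which also lacks T7 polymerase. Whether other combinations do so is unsettled, but assuming silence could waste a usable plasmid.

Grow cells at 0, 3, 10, 100 and 1000 µM IPTG to OD600 0.6. Immunoblot beside an empty-vector control, normalizing to total protein. Compare variants' activities only at similar abundance. Keep the plasmid if the signal, graded or flat, suits the assay. Change promoter or vector if it is absent, too weak or always too high.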